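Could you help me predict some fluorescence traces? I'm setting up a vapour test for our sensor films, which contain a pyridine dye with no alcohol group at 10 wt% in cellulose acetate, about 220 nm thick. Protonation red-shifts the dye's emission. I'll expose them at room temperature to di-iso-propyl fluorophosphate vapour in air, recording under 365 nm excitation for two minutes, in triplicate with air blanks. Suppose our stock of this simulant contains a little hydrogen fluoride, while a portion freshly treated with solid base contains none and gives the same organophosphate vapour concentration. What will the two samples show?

The red shift requires protonation, or another reaction that puts positive charge on the pyridine nitrogen. Hydrogen fluoride supplies protons directly, while intact di-iso-propyl fluorophosphate has no acidic proton. Many dyes designed for this simulant rely on phosphorylation of an alcohol followed by cyclisation, but this dye lacks that route.

The treated sample could still respond if it phosphorylated the pyridine or hydrolysed in the film, since cellulose acetate holds some water and residual hydroxyl groups. However, either route would have to convert an appreciable share of the dye within two minutes. The phosphorus–fluorine bond reacts slowly with such weak nucleophiles at room temperature, and solution assays benefit from a molecular mobility that this glassy film lacks. Any contribution should be small. In contrast, hydrogen fluoride is volatile and diffuses readily, and a 220 nm film holds so little dye that a minor impurity can protonate much of it.

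A simulant may also behave differently from a real agent. That limits extrapolation, but cannot affect this comparison of the same compound at the same vapour concentration.

The untreated stock should therefore give a prompt fall in the original emission band and growth of the red-shifted band, over roughly seconds to tens of seconds depending on acid level and vapour delivery. The freshly treated portion should give little or no change over two minutes, tracking the air blanks, including any photobleaching. It should be used promptly and kept dry, because hydrolysis regenerates acid. That contrast would show that the film senses the hydrogen fluoride impurity rather than the organophosphate itself.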